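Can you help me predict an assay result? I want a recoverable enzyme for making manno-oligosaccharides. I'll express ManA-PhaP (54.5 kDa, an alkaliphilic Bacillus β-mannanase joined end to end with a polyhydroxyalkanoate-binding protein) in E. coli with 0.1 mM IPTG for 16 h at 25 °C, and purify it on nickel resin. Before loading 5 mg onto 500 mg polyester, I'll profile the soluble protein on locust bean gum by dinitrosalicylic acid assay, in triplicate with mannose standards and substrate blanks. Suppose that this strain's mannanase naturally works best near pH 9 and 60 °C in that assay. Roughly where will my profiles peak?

If the profiles peaked in the wrong place despite good standards and blanks, the cause would have to lie in the protein or in the conditions inside the reaction tube. Mannose standards check the colour response, and substrate blanks check background reducing sugar, but neither reports on folding or actual pH.

The first candidate is the fusion itself. PhaP could destabilise the mannanase or encourage aggregation on heating, lowering the apparent temperature optimum. However, Bacillus mannanases have compact catalytic domains that fold independently, and many naturally carry additional binding modules. Their pH dependence comes mainly from two catalytic glutamates and the residues around them. Moving the peak by a whole pH unit would require a substantial change in that environment, which a terminal partner is unlikely to cause. Expression at 25 °C favours proper folding, and any inactive fraction would lower the curves without moving their peaks. A shift of a few degrees is plausible, but would barely register with the usual 5 to 10 °C spacing.

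The second candidate is the buffer. Glycine or Tris adjusted at room temperature falls by roughly 0.7 to 0.9 pH units at 60 °C, so the labelled pH can overstate what the enzyme experiences. This matters for an absolute optimum, but the native value comes from the same assay, and the offset should largely cancel if the buffers are prepared alike. The polyester cannot contribute, because profiling takes place before loading.

The soluble ManA-PhaP should therefore peak at about pH 9 and about 60 °C, like the native enzyme. As a rough allowance, a result within half a pH unit and 5 °C of those values would be consistent with an unchanged optimum.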